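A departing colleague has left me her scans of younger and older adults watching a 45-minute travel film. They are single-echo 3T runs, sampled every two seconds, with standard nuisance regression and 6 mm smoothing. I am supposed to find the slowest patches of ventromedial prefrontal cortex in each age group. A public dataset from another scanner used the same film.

What else could make a patch look slow? This tissue sits beside air spaces, where weak signal can bring sluggish noise with it. Simply ranking voxels might select the worst measurements in each group.

My first job is therefore a map of temporal signal-to-noise ratio (tSNR), using the undenoised mean over the standard deviation across time. Next I'll follow each autocorrelation for 100 seconds, longer if it hasn't settled, and model it as a·exp(−bt) + c. My timescale will be ln[a/(0.1 − c)]/b, with cases of c ≥ 0.1 marked as undefined.

Before choosing any patches, I'll remove the linear effect of tSNR within each age group and do the same in the public data. Then I'll correlate our residuals with theirs. Only patches that recur deserve discussion, and shared anatomy could still explain those. I won't demand matching seconds, since acquisitions can differ by a factor of two.

Other groups have had mixed experiences with this bias. I'll graph timescale against tSNR under a few smoothing and filtering choices to learn whether we have it.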